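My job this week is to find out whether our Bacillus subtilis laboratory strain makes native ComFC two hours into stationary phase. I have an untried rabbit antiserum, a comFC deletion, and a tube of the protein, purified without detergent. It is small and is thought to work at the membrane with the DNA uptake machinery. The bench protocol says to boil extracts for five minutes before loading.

The membrane association catches my eye, given that boiling step. ComFC can lose its immunoblot signal on heating despite being soluble, and I could mistake that for no expression. Homologues may differ, so I'll test ours. After sonicating both strains on ice with protease inhibitors, I'll add reducing Laemmli buffer, boil half for five minutes, and leave half on the bench for fifteen. Equal loads will run side by side. I'll keep the preparation that best shows a band missing from the deletion. If only one fits, I'll start unheated.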